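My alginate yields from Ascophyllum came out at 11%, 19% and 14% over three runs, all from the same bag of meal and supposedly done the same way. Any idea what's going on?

My best bet is that you're leaving varying amounts behind in the residue, since thick alginate extract separates poorly. Dilute until it pours freely, centrifuge, and wash the solids twice. Next likeliest is uneven extraction, so fix the particle size and acid wash, then use 2% sodium carbonate at 50 mL/g for three hours at 60 °C, keeping the pH near 10.

Retained water or salt can also inflate yields. Wash the product in 70% then 96% ethanol and dry to constant weight.

To tell these apart, wash and redry your existing products. If the yields converge, it was carryover. Otherwise, run three portions of well-mixed meal side by side and re-extract each residue. Roughly 20 to 30% is typical, so you may need to pool two extractions routinely.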